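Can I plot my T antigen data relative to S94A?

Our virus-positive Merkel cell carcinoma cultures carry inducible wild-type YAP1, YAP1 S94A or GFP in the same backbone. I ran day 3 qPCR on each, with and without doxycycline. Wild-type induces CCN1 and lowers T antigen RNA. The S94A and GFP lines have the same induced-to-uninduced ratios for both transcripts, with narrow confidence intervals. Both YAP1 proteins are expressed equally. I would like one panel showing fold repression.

Yes, go ahead. A mutant baseline exaggerates repression when the mutant itself raises T antigen, as TEAD-binding-defective YAP1 and WWTR1 can in this cancer. Your S94A line closely matches induced GFP, however, so there is no rise to inflate this measurement.

Divide the wild-type induced-to-uninduced ratio by the S94A ratio, and take the reciprocal for fold repression. Plot it with its confidence interval, use a two-sided test on the log ratios, and mention the agreement with GFP in the legend. Your data support TEAD-dependent repression of this transcript.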